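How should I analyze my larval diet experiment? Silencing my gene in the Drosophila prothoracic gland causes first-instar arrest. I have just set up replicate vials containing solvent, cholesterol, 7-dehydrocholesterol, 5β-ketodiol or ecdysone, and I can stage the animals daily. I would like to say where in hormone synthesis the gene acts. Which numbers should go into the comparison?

Most people would test whether more larvae molt than on solvent. That cannot locate the defect, because RNAi leaves residual activity, and extra early sterol can buy most animals one molt even when many enzymes are reduced.

Record the furthest stage instead. Using third-instar fractions on day 5 at 25°C, calculate (precursor − solvent)/(ecdysone − solvent), provided ecdysone works well. Normal development on cholesterol suggests a supply problem. An abrupt rise to about one brackets the last limiting step. A gradual climb suggests broad weakening, which you should check against ring gland enzyme transcripts.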